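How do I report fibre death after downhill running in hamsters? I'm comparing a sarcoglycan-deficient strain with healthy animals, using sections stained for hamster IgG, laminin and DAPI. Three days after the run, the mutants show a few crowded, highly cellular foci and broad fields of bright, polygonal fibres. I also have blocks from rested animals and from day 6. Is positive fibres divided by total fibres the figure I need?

Fibres turn bright when IgG crosses a permeable membrane, whether they subsequently reseal or die. Your ratio therefore measures permeability. Count positive fibres as necrotic where infiltrating cells surround or invade them. Record them separately as leaky where size and shape match rested animals of that strain, nuclei are peripheral and infiltrate is absent. This distinction rests on sparse mouse evidence, so check those fields in your day 6 blocks. Large, IgG-negative fibres with peripheral nuclei suggest survival, whereas more small, centrally nucleated, embryonic myosin-positive fibres than at rest suggest death and replacement.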